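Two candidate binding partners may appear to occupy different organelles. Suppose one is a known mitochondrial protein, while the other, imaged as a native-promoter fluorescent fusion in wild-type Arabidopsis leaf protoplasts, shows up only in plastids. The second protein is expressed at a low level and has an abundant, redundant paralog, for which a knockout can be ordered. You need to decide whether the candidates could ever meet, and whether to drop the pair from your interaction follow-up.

These images cannot exclude a shared compartment. In such cells, the weakly expressed BOLA1 fusion is invisible in mitochondria until its abundant paralog is knocked out or a strong promoter is used. Your candidate could follow that pattern.

Order the paralog knockout and image the same fusion in both genotypes, with a mitochondrial stain and identical settings chosen for faint signal. Also test a strong-promoter fusion in wild type. Record any overlap with its condition, and examine purified wild-type mitochondria before claiming that the partners normally meet. Keep the pair on your list until these tests are done.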